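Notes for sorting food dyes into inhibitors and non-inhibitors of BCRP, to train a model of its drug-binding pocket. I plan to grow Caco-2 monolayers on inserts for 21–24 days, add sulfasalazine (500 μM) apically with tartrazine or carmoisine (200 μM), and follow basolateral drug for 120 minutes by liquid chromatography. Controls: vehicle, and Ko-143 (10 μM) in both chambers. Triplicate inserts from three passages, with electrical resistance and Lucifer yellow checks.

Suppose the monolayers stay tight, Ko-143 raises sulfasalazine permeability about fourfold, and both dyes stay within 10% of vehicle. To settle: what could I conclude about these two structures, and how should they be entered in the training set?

Your Ko-143 result would show that BCRP limits sulfasalazine passage and that the assay detects an inhibitor that reaches it. But Ko-143 is lipophilic and enters cells readily, whereas tartrazine and carmoisine are sulfonated, permanently charged and cross membranes very poorly. BCRP's drug-binding cavity is reached from the cytoplasm or inner leaflet, so 200 μM outside could mean very little at the pocket.

That gap is large enough to matter. If the free intracellular concentration were, as a rough illustration, 1% of the applied dose, a dye with a 10 μM inhibition constant would look nearly inactive. Carrier-mediated uptake is possible, but nothing here demonstrates it. Resistance and Lucifer yellow only establish that the monolayer is tight.

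You could conclude that neither dye, applied apically at 200 μM for two hours, measurably inhibits sulfasalazine efflux in intact Caco-2 cells. You could not conclude that either structure fails to bind. Enter both as undetermined and leave them out of the pocket model, or it may learn poor permeability as poor binding. To label them, run concentration series in inside-out BCRP vesicles, where the cytoplasmic face is exposed, measuring ATP-dependent substrate uptake by LC-MS or radiolabel to avoid interference from their colour.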